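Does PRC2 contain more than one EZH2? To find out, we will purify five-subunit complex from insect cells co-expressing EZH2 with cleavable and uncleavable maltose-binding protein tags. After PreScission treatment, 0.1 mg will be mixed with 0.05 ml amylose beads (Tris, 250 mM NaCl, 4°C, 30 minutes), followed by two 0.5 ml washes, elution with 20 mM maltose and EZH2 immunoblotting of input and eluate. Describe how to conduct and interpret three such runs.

The readout is whether cleaved EZH2 is captured through a partner that keeps its MBP, which makes it about 40 kDa heavier. If I imagine getting a false positive, my first suspect is cleaved EZH2 sticking to the beads or surviving the washes. How much would that take? With equal expression and random pairing, a stable dimer gives roughly one cleaved EZH2 per two tagged copies in the eluate. Two washes of ten bed volumes should leave roughly 1% or less of the unbound material, while 250 mM NaCl and specific maltose elution both disfavour background. Sticking could give a faint band, but hardly that ratio. Incomplete cleavage would only add to the upper band.

What could a clean bead control miss? Aggregates or co-purified nucleic acid could bridge separate complexes, giving real co-capture without a defined dimer. That would need much of the preparation to be affected, which is unlikely if I use a symmetrical gel-filtration peak away from the void with a protein-like A260/A280. Gel filtration also removes any maltose left from purification.

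For each of three independent preparations, I'd cleave to completion, save input, bind 0.1 mg to 0.05 ml of equilibrated beads for 30 minutes at 4°C, wash twice and elute with 20 mM maltose. Alongside, I'd process complex carrying only the cleavable tag, which checks both cleavage and background. I'd blot input and eluate within the linear range and compare the two bands.

The design should answer the question. Both bands in all three eluates, with substantial cleaved EZH2 and a nearly empty control, would mean that purified PRC2 contains at least two EZH2 copies, though not necessarily exactly two. Good recovery of tagged EZH2 alone, with both forms in the input, would indicate one copy per stable complex, while leaving open a weak association lost during washing.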